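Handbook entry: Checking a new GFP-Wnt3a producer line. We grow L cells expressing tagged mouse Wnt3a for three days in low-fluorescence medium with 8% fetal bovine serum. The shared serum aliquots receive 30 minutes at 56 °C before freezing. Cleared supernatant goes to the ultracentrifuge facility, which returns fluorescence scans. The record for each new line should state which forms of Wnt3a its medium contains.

The usual approach assumes that any serum puts most Wnt3a on its carrier, afamin. Our aliquots are heat-inactivated, which impairs formation of that complex, so expect a weak 7 S peak and mostly high-molecular-weight assemblies.

1. Condition parallel cultures with unheated serum, heated serum, and heated serum plus purified afamin. Use one lot so that lot differences cannot mimic heat damage.
2. Spin at 42,000 rpm and 20 °C without concentration or detergent, since both can alter assembly.
3. Fit c(s) and correct to water at 20 °C, because the medium affects sedimentation. Include nonexpressing-cell medium to identify the 4.2 S background.
4. Integrate the afamin complex near 7.0 S and the assemblies from the 9.6 S peak upward. Heights understate the broad assemblies, which supply about half the signal even with intact afamin.
5. Check that added afamin restores the 7 S peak, because rescue points to the serum as the cause.
6. Measure reporter activity per background-subtracted GFP fluorescence before rejecting a line. The assemblies appear to remain active and dissociable by Wnt-binding proteins.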